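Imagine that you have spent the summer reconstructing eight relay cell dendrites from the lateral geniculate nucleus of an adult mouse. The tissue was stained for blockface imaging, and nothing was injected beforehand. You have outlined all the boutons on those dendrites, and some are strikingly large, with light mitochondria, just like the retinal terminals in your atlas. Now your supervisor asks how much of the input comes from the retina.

You will want to count the atlas lookalikes. But interneuron dendrites make vesicle-filled terminals, called F2 boutons, that are about as large and sometimes just as pale. Your images may not resolve their flattened vesicles or symmetric synapses, so they can slip into your answer.

Treat pale or doubtful mitochondria, in a bouton of any size, as a reason to ask two questions. Does anything synapse onto this bouton? If it both receives and sends, it is F2. Otherwise, where does it come from? A dendrite with presynaptic sites means an interneuron, while an axon with pale mitochondria throughout supports the retina.

Take particular care at triads, where a retinal bouton contacts both the relay dendrite and an F2 bouton that contacts that same dendrite.

Now divide the candidates that pass by all boutons. Add the unresolved candidates to the numerator and divide again. Those two values bracket your putative retinal share, which you report by branch order and dendrite type. Labs have had mixed results here, so count your own pale F2 boutons to see whether the concern applies.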